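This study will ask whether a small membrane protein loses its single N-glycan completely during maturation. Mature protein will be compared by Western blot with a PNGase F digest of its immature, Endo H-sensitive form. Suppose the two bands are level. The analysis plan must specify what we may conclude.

Level bands will count only if the gel distinguishes complete Endo H and PNGase F digests of the immature form. Endo H leaves one GlcNAc, and its product can run slightly higher, although the evidence is limited to fly rhodopsin. We will therefore run untreated protein, each buffer-matched digest and a mixture of the stopped digests, in duplicate. Given a reproducible doublet, mature protein that matches the PNGase F band and shifts with neither enzyme will be reported as consistent with having no N-glycan. Given one band, we will use mass spectrometry.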